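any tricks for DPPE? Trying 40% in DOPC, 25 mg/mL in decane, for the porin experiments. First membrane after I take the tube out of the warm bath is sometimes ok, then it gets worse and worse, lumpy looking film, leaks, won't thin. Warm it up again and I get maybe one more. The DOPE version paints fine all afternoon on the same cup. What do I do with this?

The DPPE is almost certainly coming out of solution as the tube cools. It melts at about 63 °C and packs very tightly, so 40% is a lot to keep in decane at room temperature. That explains the lumps, the rescue by warming and the good behaviour of DOPE. To confirm, leave the tube on the bench for half an hour and look for haze or sediment beside the DOPE mix.

What to do depends on why you need it:

1. If you just need PE for the porin, use DOPE or POPE. POPE is closer to bacterial lipid, and although it melts at about 25 °C, it should be fine at 40% in DOPC. This would be my choice.

2. If you want saturated chains for stability, try DPhPC, with DPhPE if the headgroup matters. Their branched chains stay fluid, so they won't mimic DPPE's ordering.

3. If you need DPPE itself, try 5, 10 and 20% at 10 to 15 mg/mL total lipid, and use the highest that stays clear for a few hours at recording temperature. Make up the difference with DOPE to keep total PE constant.

4. If it must be 40%, try delivering it from water, so it needn't dissolve in decane first. Suspend the lipids at 30 mM and vacuum-dry 5 µL over the aperture for an hour, cup horizontal. Mount and fill the cup, press its top to unplug the hole, then fill the other chamber. Reseal with plain decane on a brush and exchange the buffer before adding porin. This suits 20% DPPS but is unproven for DPPE. Prepare the DOPE control identically, check thinning, and compare gramicidin lifetimes as a rough test of incorporation.

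5. If you rely on heat, warm the chamber as well as the stock, though DPPE may still drop out. Dissolve at 65 to 70 °C in a tightly capped glass vial, keep small aliquots warm, and paint with a warmed glass rod. Start with the chamber around 50 to 55 °C and go higher if lumps persist, provided the cup and porin tolerate it. Cover it against evaporation, and run the DOPE control at the same temperature.

Folding bilayers from monolayers avoids the decane problem, but by any method, expect gel domains and fragile membranes with that much DPPE at room temperature.

Before trying again, clean the cup thoroughly and use a fresh brush, because leftover crystals can seed more. Treat any data from those occasional good membranes cautiously, since they probably contained less than 40% DPPE.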